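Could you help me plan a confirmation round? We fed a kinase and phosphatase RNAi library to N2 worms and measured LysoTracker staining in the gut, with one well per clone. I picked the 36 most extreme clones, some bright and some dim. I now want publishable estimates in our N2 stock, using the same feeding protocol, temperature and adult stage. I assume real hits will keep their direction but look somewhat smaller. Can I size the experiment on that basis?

Yes, you can. I would question that assumption if the hits came from an RNAi-enhanced strain such as eri-1. Moving from such a strain to wild type can change how deeply a gene is silenced and which tissues respond, and a few effects may reverse outright. Your screen was already in N2, and you are keeping the conditions, so that source of disagreement is absent. What remains is selection bias: the most extreme wells were partly lucky, and their effects will tend to shrink.

Here is how I would proceed.

1. Streak out the 36 clones and verify their inserts, so that each result is attached to the right gene.
2. Choose the smallest effect you would care about, and calculate the replication needed from your control variability. Using the screening effects at face value would leave you underpowered.
3. Run independent cultures on separate days, randomizing well positions. Put empty vector and a dimming control such as pgp-2 on each plate.
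4. Image stage-matched animals at fixed, unsaturated exposure, and note any clones that make worms small or sick.
5. For each day, calculate log2(clone signal / empty-vector signal). Average across days and give a confidence interval, treating days as the replicates.
6. Apply ordinary two-sided tests with a false discovery rate correction. Confirm clones that pass and agree with their screening direction.
7. Publish the retest estimates, since they are much less inflated than the values used to pick the hits.

Some false positives will settle near zero, and a few will land just across it by chance. Record those as unconfirmed. If a large contradiction appears, check the plate map and the original image first. You have no reason to budget for bacterial dilution series or tissue-restricted strains in this round.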